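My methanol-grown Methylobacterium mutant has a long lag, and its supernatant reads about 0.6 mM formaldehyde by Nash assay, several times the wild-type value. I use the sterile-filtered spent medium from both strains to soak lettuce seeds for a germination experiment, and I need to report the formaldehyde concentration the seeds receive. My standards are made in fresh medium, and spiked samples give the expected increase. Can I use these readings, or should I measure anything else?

Yes, you can use them. Your seeds receive filtered medium, so the concentration in that liquid is exactly the quantity you need.

Supernatant readings become misleading when someone uses them to argue that formaldehyde has built up within the bacteria. A lagging mutant may release far more than wild type while staying viable and holding a normal amount, so that claim requires assaying lysed pellets and counting survivors. In your experiment, the bacteria and whatever they contain stay behind on the filter. Measuring their contents would tell you nothing more about the seeds' exposure.

Carry on with the Nash assay. Measure each batch after filtration and close to the time of soaking, subtract a medium blank, and dilute any sample that exceeds your standard curve. Your spike check already suggests that the spent medium is not distorting the response. Report the mean and spread across independent cultures as the formaldehyde concentration at the start of the soak, along with the soaking volume and duration. Include seeds soaked in uninoculated medium as your usual control.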